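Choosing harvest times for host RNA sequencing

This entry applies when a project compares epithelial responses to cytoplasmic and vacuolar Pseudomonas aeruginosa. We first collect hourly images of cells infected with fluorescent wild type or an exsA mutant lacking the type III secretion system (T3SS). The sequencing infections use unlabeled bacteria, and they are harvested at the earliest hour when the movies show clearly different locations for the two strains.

1. Film wild type with a T3SS-promoter GFP reporter. Arabinose-induced pBAD-GFP can suppress secretion and spread, blurring the separation that sets your harvest time.
2. Induce pBAD-GFP only in the mutant, because it cannot turn on the reporter and remains vacuolar regardless.
3. Choose the hour from cytoplasmic spread, without calling wild-type samples purely cytoplasmic, because T3SS-off vacuolar bacteria go unseen.
4. Before reusing movies with induced wild type, verify that induction preserves secretion and spread. The bias is documented for only one background and construct, so its size needs checking locally.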